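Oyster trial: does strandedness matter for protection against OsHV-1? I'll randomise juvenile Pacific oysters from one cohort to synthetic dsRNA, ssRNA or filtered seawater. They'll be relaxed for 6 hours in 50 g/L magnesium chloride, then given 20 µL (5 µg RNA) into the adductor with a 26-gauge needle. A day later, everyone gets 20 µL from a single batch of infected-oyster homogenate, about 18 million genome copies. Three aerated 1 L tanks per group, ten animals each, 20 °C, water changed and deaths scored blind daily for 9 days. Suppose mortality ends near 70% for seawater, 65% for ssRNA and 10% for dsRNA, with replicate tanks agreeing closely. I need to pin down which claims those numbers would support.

I'll follow one oyster through this. It spends six hours relaxed in magnesium chloride, takes a needle in the adductor, and a day later receives another injection containing foreign tissue. Could that be what kills it? Magnesium relaxation is normally reversible, and the dsRNA animals go through the same handling and homogenate with only 10% mortality. That puts shared procedural deaths at around that level or lower, far short of explaining a 60-point difference. For handling to account for the result, dsRNA would have to prevent injury deaths almost completely, which is much less plausible than antiviral priming. Without a virus-free homogenate group I cannot assign every death to OsHV-1, but the comparison holds.

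Next I wonder what state the oyster is in at challenge. A day at 20 °C allows recovery from the magnesium and induction of antiviral genes, and any wound response is shared by the seawater controls. The ssRNA may be degraded sooner than the duplex, so the animals may experience different exposures despite equal injected masses. That limits what I can say about the mechanism, since recognition and persistence could both contribute, but either can be a consequence of strandedness.

I would claim that 5 µg of this dsRNA, given a day beforehand, strongly protects these juveniles against injected OsHV-1 homogenate over nine days, reducing mortality from about 70% to 10%, or by roughly 86% in relative terms. The same mass of ssRNA gave no detectable protection, although 65% versus 70% with thirty animals each cannot exclude a modest benefit. Provided the RNAs are otherwise comparable, that supports the conclusion that strandedness matters. The numbers alone do not establish a particular receptor, sequence independence, lasting protection or prevention of infection, and I would need viral loads to say that replication was suppressed.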